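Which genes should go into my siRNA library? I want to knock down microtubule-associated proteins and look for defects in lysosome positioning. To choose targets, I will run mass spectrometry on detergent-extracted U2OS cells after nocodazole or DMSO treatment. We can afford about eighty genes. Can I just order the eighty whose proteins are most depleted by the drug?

That library would omit dynein, a major lysosome motor. In extracted U2OS cells, nocodazole lowers tubulin while dynein, dynactin, LIS1 and BICD2 go up. Movement to the nuclear envelope is the likely reason, though other sites may contribute.

Before ordering, add rising proteins and unchanged suspects to your shortlist, and don't normalise to dynein or make it your positive control. Stain the shortlist in treated and untreated cells, both intact and extracted, to see where each protein sits. Reserve places for the dynein group, then fill the rest using depletion and images together.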